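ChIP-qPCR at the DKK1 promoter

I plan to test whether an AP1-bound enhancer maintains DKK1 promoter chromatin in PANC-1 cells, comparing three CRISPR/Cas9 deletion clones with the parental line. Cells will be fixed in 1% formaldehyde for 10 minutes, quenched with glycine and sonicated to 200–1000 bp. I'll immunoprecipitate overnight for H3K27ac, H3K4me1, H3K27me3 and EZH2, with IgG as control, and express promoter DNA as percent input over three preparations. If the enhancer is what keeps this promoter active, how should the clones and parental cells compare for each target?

Your clones differ from the parental pool in having been through editing and single-cell cloning, and PANC-1 is heterogeneous. One clone could mislead, but a substantial shift shared by three independent clones is unlikely to be chance. Copy-number differences largely cancel in percent input, provided the promoter amplicon lies outside the deletion.

Nucleosome occupancy does not cancel. A silenced promoter may gain nucleosomes, modestly raising every histone signal. That would work against an acetylation loss but could inflate a small methylation gain, which total H3 ChIP would resolve.

If the enhancer keeps the promoter active, expect clearly lower H3K27ac in the clones than in parental cells. H3K4me1 will probably fall too, but is less diagnostic, since it can persist or rise as a promoter loses H3K4me3. H3K27me3 and EZH2 should be low in parental cells and higher in the clones if Polycomb takes over, with EZH2 giving the weaker signal. Their failure to rise would not refute enhancer dependence, because promoters can fall silent without Polycomb. IgG should stay low and similar throughout. Reduced H3K27ac alongside reduced DKK1 mRNA in all three clones would be the most convincing result.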